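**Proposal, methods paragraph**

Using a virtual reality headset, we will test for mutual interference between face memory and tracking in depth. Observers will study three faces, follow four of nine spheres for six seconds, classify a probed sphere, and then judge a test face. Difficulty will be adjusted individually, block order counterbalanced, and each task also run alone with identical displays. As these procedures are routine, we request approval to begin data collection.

**Review**

I would hold off, because the two tasks being compared have different lifetimes. One is carried from the start of the trial to the end, while the other occupies only its centre. Under those conditions the carried task can pay for both, probably because observers concentrate on the central one. An unchanged score then says little about independence.

Here the faces are carried and the spheres are central. With colours and flat displays, this nesting often conceals the tracking cost, and neither calibration nor taking the tracking answer first prevents it. Whether faces in a headset behave alike needs checking, but the authors risk reporting that interference runs in only one direction.

Please revise the trial so that the faces and sphere cues appear together. Colours need about 1.2 seconds, so pilot whether faces need longer. Blank the faces during the motion, then display the test face and the probed sphere at the same moment. Only after that should observers learn which one, selected at random, they must judge. Recalibrate to about 75% correct, and estimate both costs for every observer. Mutual interference should lower both scores, though it could arise during encoding as well as storage.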